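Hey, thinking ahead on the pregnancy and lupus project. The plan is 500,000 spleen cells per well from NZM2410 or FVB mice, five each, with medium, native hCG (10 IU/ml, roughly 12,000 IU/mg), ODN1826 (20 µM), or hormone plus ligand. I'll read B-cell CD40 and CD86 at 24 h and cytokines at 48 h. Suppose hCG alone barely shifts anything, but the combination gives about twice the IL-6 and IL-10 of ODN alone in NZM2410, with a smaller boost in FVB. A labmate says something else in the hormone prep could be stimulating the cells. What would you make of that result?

Let's start at the vial and follow what enters the well. At 12,000 IU/mg we have highly purified hCG, and 10 IU/ml is about 0.8 µg/ml, or roughly 20 nM. An impurity making up 1% of the protein would arrive at only 8 ng/ml. The usual worries about crude urinary preparations are therefore much smaller here.

Endotoxin is the best candidate for your labmate's concern, because it is potent and TLR4 can cooperate with TLR9. If we assume roughly 0.1 to 1 EU per µg, we deliver around 10 to 100 pg/ml. The upper end could stimulate myeloid cells, but then we would expect some IL-6 from the preparation alone. To explain our result, it must be nearly silent by itself yet double the response to a very large dose of CpG. Such synergy is possible, but that is a fairly narrow window, so we wouldn't make it the leading explanation.

Next we follow the cytokines out of the cells. B cells and myeloid cells both release them, some is consumed, and we measure what remains at 48 hours. Better survival could raise both totals without changing output per cell, but it would take roughly twice as many productive cells, which a viable count would reveal. IL-10 also restrains IL-6, so feedback would tend to shrink the IL-6 boost. CD40 and CD86 will tell us whether B cells participate, though not which cells made the cytokines.

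We would read this as hCG most likely amplifying the TLR9 response, with a larger effect in NZM2410 provided the fold boosts differ when compared directly. With only two strains, we can't yet assign that difference to lupus itself. The plan can go ahead, and an endotoxin assay on the lot plus an hCG-immunodepleted preparation, which should lose the boost, would answer your labmate.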